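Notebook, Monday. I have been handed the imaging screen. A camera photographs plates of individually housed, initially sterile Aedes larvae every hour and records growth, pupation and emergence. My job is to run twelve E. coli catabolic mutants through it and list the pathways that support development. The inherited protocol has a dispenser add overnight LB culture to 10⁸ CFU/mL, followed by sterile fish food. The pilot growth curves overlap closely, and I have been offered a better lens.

Before changing the optics, I should think about what goes into the wells. That many broth-grown cells are probably a meal in themselves, so a mutant could deliver nutrients that it cannot make from fish food. A sharper image would leave that compensation untouched. A small inoculum has to build its biomass from the diet, which puts its metabolism to the test. Dose comes first.

1. I will run every mutant and its isogenic parent at about 10³ and 10⁸ CFU/mL in the same experiment, with equal food and uninoculated wells. I will wash the cells and plate what the dispenser delivers.
2. I need the parent to support development reliably at the low dose. If it does not, I will titrate upwards to the lowest dose that works.
3. I will start with five independent replicates of sterile first instars, one per well, and record adults, stalled larvae and deaths daily for 14 days.
4. The camera cannot count viable bacteria, so I will plate water over time and fourth instars from spare wells, especially at the low dose.
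5. I will fit a binomial mixed model, adult ~ strain * dose + (1 | replicate), and compare each mutant with the parent within each dose, correcting for multiple comparisons.

If a mutant yields fewer adults with normal bacterial counts, I have a likely metabolic contribution to confirm by complementation. Recovery at the high dose would indicate masking. If its counts are low, it may simply grow or colonise poorly. I will call a pathway dispensable only when the low-dose confidence interval excludes a meaningful loss, and I will state the dose and diet.

The evidence for masking is limited to fatty acid degradation in Aedes aegypti on fish food. The mechanism is inferred and the threshold dose is unknown, so my two doses will have to show whether it extends to these pathways.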